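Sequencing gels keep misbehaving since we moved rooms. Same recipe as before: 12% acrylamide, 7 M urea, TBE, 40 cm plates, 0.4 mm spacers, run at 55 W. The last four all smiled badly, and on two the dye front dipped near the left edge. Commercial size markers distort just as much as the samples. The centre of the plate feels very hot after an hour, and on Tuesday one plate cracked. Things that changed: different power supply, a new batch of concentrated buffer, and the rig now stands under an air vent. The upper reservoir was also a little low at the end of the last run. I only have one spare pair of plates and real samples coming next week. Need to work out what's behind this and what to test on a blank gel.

The gels are overheating, probably with uneven cooling from the vent making the smile worse. Distorted markers clear your samples.

Check the power supply first. It should hold constant power, with volts times amps giving about 55 W. If it's holding current instead, heating can climb during the run. Next, suspect the buffer. A wrong concentration changes the current, and a mismatch between gel and tanks distorts the front, so compare its conductivity with trusted 1× TBE. The low reservoir and left-hand dip suggest a leak at that spacer or gasket, which can also cause local heating and cracking.

Before risking the blank, move the rig away from the vent and discard any chipped plates. Assemble with trusted TBE in both gel and tanks, mark the upper level and leave it unpowered for 20 minutes. Reseat and reclamp if it drops.

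Load dye across the width and run at 40 W, logging voltage, current and centre and edge temperatures every 15 minutes. Aim for 45 to 50 °C and stop if it passes 55 °C. An aluminium backing plate helps even out the heat.

If the front is straight, keep those conditions for next week. If it still overheats, borrow another supply or drop to 30 W and run longer. Order spare plates today.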